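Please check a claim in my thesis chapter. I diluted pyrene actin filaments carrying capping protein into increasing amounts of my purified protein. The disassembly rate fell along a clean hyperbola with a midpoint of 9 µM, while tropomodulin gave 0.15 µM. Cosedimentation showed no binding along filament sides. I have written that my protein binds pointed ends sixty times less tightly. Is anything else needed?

You have shown weaker protection against disassembly, which does not establish weaker binding. A protein with your numbers could still match tropomodulin at blocking growth. Evidence for such reversals is narrow, so test it directly.

Mix capped seeds with each protein, starting at a few nanomolar and continuing past half-maximal inhibition. Add 2 µM pyrene-labeled monomers and fit the initial slopes to v = v₀[1 − A·c/(K + c)], where v₀ is the uninhibited slope, c is concentration and A is maximal inhibition. Present K as apparent affinity, and relabel 9 µM as a half-maximal inhibitory concentration.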